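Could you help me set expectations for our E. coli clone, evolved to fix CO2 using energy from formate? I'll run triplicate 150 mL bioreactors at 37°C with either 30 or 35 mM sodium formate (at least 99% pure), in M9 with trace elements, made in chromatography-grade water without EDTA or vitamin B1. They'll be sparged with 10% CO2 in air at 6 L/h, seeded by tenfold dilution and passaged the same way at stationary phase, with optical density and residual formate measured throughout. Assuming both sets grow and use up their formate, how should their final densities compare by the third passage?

Your final density should be set by whatever runs out first. At a rough yield of 3 g dry mass per mole, 30 mM formate supports about 90 mg/L of cells, containing some 45 mg/L of carbon. Sparging delivers roughly 24 mmol of CO2 and 45 mmol of oxygen per hour, while the entire batch contains only about 5 mmol of formate. Gas supply and M9 nitrogen are therefore in large excess.

Could stray organics supply that biomass instead? They would need to provide roughly 90 mg/L of usable carbon, allowing for respiration. Even if the full 1% impurity in your 2 g/L formate were edible, it would add only about 10 mg/L, and it would scale with formate anyway. Clean water, glassware and air should contribute much less, and organics from the original inoculum are diluted a thousandfold by passage three.

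Dry gas could evaporate roughly 6 mL daily, concentrating both sets similarly, so humidify it or correct for volume.

You should expect the 35 mM cultures to finish about 17% denser, in the ratio 35/30, with rough optical densities of 0.2 to 0.3 in both sets. That advantage will not compound across passages, because each batch's growth is set by its fresh formate.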